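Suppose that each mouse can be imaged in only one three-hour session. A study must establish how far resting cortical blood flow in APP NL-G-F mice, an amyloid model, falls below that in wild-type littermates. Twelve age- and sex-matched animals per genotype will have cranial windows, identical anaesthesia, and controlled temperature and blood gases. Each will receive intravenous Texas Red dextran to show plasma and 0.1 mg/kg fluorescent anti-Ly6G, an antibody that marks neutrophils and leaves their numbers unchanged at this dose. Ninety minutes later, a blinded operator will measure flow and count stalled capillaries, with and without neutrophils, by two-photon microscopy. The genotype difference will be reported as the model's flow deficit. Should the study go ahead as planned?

The result is meant to describe untreated mice, yet every measurement comes after an antibody has bound their neutrophils. That matters because neutrophils adhering in capillaries contribute to reduced flow in amyloid models, and anti-Ly6G at higher doses can release those stalls within minutes, before the cells are depleted. An unchanged count therefore tells me little about whether they still stick normally.

Is 0.1 mg/kg too little to matter? A 25 g mouse receives 2.5 micrograms, which at 150 kDa is about ten trillion molecules, or roughly 15 nanomolar in a millilitre of plasma. That is millions of molecules per circulating neutrophil, so even allowing for uptake in marrow, substantial Ly6G occupancy is plausible. Ninety minutes gives any weakening of adhesion time to act, and each reopened capillary also improves flow in connected vessels. Equal dosing would not cancel this, because wild types have few stalls to release. The amyloid mice would gain more, shrinking the very difference being reported, though labs' results differ on whether the antibody raises their flow.

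Dextran could alter viscosity, but a tracer dose should do so only slightly and similarly in both groups. Anaesthesia and windows also affect flow, though matched procedures and controlled blood gases make them reasonable conditions of the measurement. Neither targets the suspected cause of the deficit as the antibody does.

A separate antibody-free day is impossible, but flow and total stalls can be measured with dextran alone. Forty-five minutes of baseline imaging would leave room for the ninety-minute wait and another forty-five minutes afterwards.

I would change the order before going ahead. Measure flow and total stalls before giving anti-Ly6G, and report that genotype difference as the deficit. Then inject the antibody and revisit the same vessels, treating the neutrophil-containing fraction as a possible underestimate. I cannot say how large the effect is at this dose, but I am fairly confident that the risk of understating the deficit justifies a change that needs no extra mice.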